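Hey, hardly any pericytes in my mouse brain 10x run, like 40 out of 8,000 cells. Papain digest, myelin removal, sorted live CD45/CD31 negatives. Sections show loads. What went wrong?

Most likely your pericytes stayed attached to the vessels. They share a basement membrane with endothelium, and papain alone releases them poorly. Vessel fragments get caught on the strainer, and pericytes still carrying endothelium are removed by your singlet and CD31 gates.

The other likely contributor is that a negative sort doesn't enrich much for them, so they compete with abundant glia for your 8,000 slots. Myelin removal can also cost you, since bead columns trap vessel fragments and poorly dissociated tissue can float off with the myelin in a gradient.

To find the loss, do one prep without 10x. Stain the strainer residue and myelin fraction with lectin and a pericyte marker, and plot CD13 against CD31 before the singlet and dump gates. Pericyte-covered tubes mean underdigestion, while many double positives suggest you're dumping attached pairs. A clean but small CD13+ CD31− population means you mainly need enrichment. Papain can cleave surface epitopes, so don't trust absent staining alone.

Next time, I'd start with collagenase/dispase at about 1 mg/mL plus DNase I for 30 to 45 minutes at 37°C, triturating gently partway through. Remove myelin by spinning through 20 to 25% BSA at 1,000 g for 20 minutes and keep the pellet. If you still see tubes, digest another 15 to 20 minutes before straining. Sort live CD45− CD31− cells that are CD13+ or PDGFRβ+, after checking that those epitopes survive. If you want the other cell types too, mix them back in at your chosen ratio.

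If yield stays poor, isolate microvessels from two or three pooled brains before digesting, or use a Pdgfrb reporter. Standard single-nucleus preps also underrecover vascular cells, so they're no easy fix.

Before repeating, check your existing data for Kcnj8, Abcc9 and Vtn with relaxed QC. Pericytes have fairly little RNA, and your UMI cutoff may have removed some.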